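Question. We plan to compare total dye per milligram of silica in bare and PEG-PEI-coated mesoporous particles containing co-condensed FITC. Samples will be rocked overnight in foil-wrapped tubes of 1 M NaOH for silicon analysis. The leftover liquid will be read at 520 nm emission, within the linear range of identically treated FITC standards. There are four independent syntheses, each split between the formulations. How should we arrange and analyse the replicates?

Model answer. Overnight photobleaching is the obvious fear, but the foil excludes light.

More relevant is that only one group receives an additive able to change the label's output, a bias that replication cannot average away. On intact particles in neutral buffer, PEG-PEI can lower fluorescence to between a fifth and a twentieth, despite making the surface positive. That would be misread as missing dye.

For this to happen, the dye must experience different surroundings in the two groups. Here the preparation for silicon analysis dissolves the particles and releases all the dye into the same strong alkali, so fluorescence reports total dye as intended.

Use an ordinary paired design. Read triplicate wells, average them, convert to dye and divide by silica mass. Calculate a coated-to-bare ratio for each synthesis, and report the mean and confidence interval with n = 4.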